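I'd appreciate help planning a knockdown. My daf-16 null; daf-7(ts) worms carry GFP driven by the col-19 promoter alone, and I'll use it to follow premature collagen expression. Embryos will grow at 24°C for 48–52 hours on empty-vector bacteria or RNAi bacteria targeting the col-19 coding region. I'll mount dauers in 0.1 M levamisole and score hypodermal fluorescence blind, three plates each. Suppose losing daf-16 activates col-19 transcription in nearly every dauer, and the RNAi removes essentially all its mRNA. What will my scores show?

I'll start with what the RNAi can recognise. The double-stranded RNA matches the col-19 coding region, so it destroys transcripts containing that sequence. The reporter uses only the col-19 promoter, and its transcript encodes GFP without the targeted sequence. Losing daf-16 therefore switches on two separate transcripts, and the RNAi removes only the native one.

I wonder whether silencing could reach the reporter indirectly. Secondary small RNAs in worms are made along the targeted transcript, and nuclear RNAi can affect nearby chromatin, but neither gives a good route to a separate transgene lacking the target. A short shared leader is unlikely to be enough. Feedback from missing collagen is also conceivable, but it would have to shut the promoter down strongly to change the scores, and I see no reason to expect that from losing one of many cuticle collagens.

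I also have to consider whether the transgene could light up while the native gene stays silent. That can happen with promoter fusions, but here the premise is that col-19 transcription really is activated, so the reporter is faithful on empty vector. It parts company with the native message only after transcription, which is where this RNAi acts.

I therefore expect nearly every dauer to show hypodermal GFP on both empty vector and col-19 RNAi, at about the same brightness, even with essentially complete knockdown. Those scores would not mean that the RNAi had failed or that collagen was still being made. To verify knockdown, I would use RT-qPCR on native col-19, with primers outside the RNAi fragment, or single-molecule FISH. To see the loss by fluorescence, I would use a COL-19::GFP protein fusion containing the targeted sequence. GFP RNAi would serve as a positive control for silencing the present reporter.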